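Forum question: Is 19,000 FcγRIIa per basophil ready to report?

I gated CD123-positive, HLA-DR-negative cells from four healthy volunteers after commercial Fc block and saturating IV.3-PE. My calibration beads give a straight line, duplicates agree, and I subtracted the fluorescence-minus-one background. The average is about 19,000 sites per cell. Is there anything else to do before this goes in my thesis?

Best answer: That number may include considerable FcγRIIb. Basophils are rich in it, IV.3 binds it at saturation, and neither Fc block nor background subtraction removes that signal. Keep your Fc block, but repeat with 10 µg/mL unlabeled 2B6 N297Q in every measurement tube. After about 15 minutes on ice, add IV.3 without washing, and report those blocked counts. Experience varies between labs, so run an unblocked tube alongside. A working block takes B cells almost to background and spares monocytes, and the drop on basophils estimates your original error.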